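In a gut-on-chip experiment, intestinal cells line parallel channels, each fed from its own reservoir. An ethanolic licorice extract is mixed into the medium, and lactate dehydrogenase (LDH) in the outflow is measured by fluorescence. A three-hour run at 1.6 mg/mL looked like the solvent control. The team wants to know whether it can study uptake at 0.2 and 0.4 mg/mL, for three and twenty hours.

Start with what produces the signal. At fixed flow and collection time, fluorescence above background is roughly proportional to the LDH released, multiplied by the fraction of its signal that survives interference from the extract. Release, in turn, depends on how much harmful material reaches the membranes.

A clean top dose clears lower ones only if damage never falls as more extract is added and the assay keeps working. Neither is assured. Hydrophobic constituents can precipitate when ethanol meets medium, and extracts can suppress assays. The curve can thus peak at doses four to eight times below one that looks harmless. Each step follows from this.

1. Because the shape is unknown, the working doses must be tested directly. Run parallel channels in twofold steps from 0.025 to 1.6 mg/mL, dropping the top two if chips are scarce.

2. Because ethanol also affects membranes, dilute in ethanol and add equal volumes to the reservoirs. Include vehicle and full-lysis channels, collecting matched volumes.

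3. Because added material need not dissolve, measure cell-free absorbance at 370 nm before and after brief, slow centrifugation. An increase in 100 × (before − after) / before with dose indicates precipitation. Clarifying the feed cannot restore the lost exposure.

4. Because injury accumulates, measure cumulative LDH through both three and twenty hours.

5. Because metabolism may outlast membrane integrity, run MTT on the washed cells but let leakage decide.

6. Because apparent recovery is unreliable, plot 100 × (treated − vehicle) / (lysis − vehicle) and accept only tested doses below the lowest that exceeds 10%. If none qualifies, go lower.

7. Because signal can be masked, compare lysate with and without extract. This clears no untested dose. Finally, verify LDH in outflow from the uptake runs, since leakage distorts uptake.

This argument shows that a reversal is possible. Direct evidence is sparse and its cause unsettled, so only the series can establish how licorice behaves.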